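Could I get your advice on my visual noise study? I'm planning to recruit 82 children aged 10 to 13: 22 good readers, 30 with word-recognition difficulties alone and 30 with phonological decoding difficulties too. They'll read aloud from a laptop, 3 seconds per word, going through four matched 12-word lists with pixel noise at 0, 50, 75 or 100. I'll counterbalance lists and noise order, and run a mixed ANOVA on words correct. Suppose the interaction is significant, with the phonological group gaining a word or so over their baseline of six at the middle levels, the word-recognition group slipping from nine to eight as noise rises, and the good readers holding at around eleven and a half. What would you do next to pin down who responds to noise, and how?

Let's sit in the child's chair first. We see 48 words for three seconds each, so there are under three minutes of actual reading. We may be nervous on the first list, settle on the second and carry a little visual adaptation between them. That is too brief for much fatigue, and counterbalancing spreads these effects across noise levels. They are unlikely to produce a benefit at the middle levels in just one group.

Now suppose we are a good reader. Nearly every word is easy, so noise could help or slow us without moving our score. That ceiling compresses the variance and could contribute to the overall interaction. But the two struggling groups start at six and nine, with room to move either way, and they move in opposite directions. The good readers' ceiling cannot create that contrast. It only stops us from concluding that good readers are unaffected.

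Finally, as a child scoring six, we find many words a toss-up. Binomial noise is then up to roughly 1.7 words per list, or 2.4 for a difference between lists. Across 30 children that shrinks to about 0.45, so a one-word gain can be seen in a group, but it cannot identify an individual responder.

We would therefore take the pattern as provisional evidence that moderate noise helps the phonological group, and follow it up directly. First we compare the two struggling groups in a word-level logistic mixed model, testing middle levels against zero and entering independently measured decoding skill as a continuous predictor. Then we retest across short sessions, with roughly 100–200 words per key condition, adding levels below 50 and checking whether each child's benefit repeats on another day. To learn how it works, we compare pseudowords with irregular words and record errors and naming times, using harder items for good readers. A larger gain on pseudowords would point towards decoding.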